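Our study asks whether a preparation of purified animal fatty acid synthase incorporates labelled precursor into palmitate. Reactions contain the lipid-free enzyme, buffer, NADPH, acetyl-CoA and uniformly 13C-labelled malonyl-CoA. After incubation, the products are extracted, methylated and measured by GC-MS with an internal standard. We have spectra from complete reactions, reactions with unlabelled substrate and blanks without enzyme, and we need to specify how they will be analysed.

These spectra arise as the enzyme builds palmitate from the supplied substrates, with most of its carbon coming from labelled malonyl-CoA. In serum-fed cells, such product can be diluted to natural 13C background by abundant unlabelled fatty acid, making a 14C assay necessary. Our reactions start without lipid, so new palmitate will be heavily labelled and ordinary GC-MS analysis is appropriate.

We will integrate the mass-shifted palmitate peaks, correct for natural abundance, subtract the enzyme-free blank, and quantify against the internal standard. Labelled product above the blank will be accepted as evidence of synthesis.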